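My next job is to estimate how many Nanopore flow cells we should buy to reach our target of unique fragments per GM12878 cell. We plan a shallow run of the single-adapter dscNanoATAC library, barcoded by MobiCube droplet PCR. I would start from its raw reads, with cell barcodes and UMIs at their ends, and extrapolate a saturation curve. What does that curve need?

My estimate depends on counting fragments correctly first. In these libraries, roughly 80% of reads barcoded at both ends repeat the same UMI. If I mistook that for a defect, I would throw out around half the usable reads and budget from a falsely low yield. So I will accept those reads wherever the insert aligns once, plus reads with differing UMIs or just one barcode. At each subsampled depth, I will merge reads sharing a cell barcode and mapping coordinates, ignoring UMIs, and base the order on that curve.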